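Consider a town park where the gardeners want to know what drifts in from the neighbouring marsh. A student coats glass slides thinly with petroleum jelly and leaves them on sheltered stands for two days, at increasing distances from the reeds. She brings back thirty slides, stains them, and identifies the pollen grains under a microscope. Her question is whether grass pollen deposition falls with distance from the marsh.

Notice that she identifies the grains by eye, right where they landed. Greasy collectors become a concern when the catch must go through DNA extraction and PCR, as in airborne vertebrate surveys, where dry cotton with DNeasy Blood & Tissue can recover more taxa. Nothing on her slides is extracted or amplified, so the jelly simply does its job of holding pollen still. She should keep it, count the same area on every slide, divide each count by area and exposure time, and plot the result against distance.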